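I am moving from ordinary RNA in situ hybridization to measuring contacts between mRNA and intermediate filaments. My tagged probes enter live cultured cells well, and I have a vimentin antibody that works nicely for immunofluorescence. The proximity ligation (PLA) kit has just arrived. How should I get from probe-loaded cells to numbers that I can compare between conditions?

The habit to reconsider is fixing in paraformaldehyde (PFA). Your probes find their targets beforehand, so pick the fixative for vimentin. PFA tends to yield fewer PLA puncta than methanol and acetone, and a cytoskeletal buffer will not close the gap. You may worry about washing out RNA, but probe signal should stay about the same.

Rest the loaded cells in growth medium for 15 minutes. Give them 10 minutes in pure methanol and 2 in pure acetone, normally at −20 °C, then three PBS rinses. Begin your antibody titration two to twenty times more dilute than for staining. Image entire cells in depth and report punctum number over probe volume.

Evidence for this choice covers few reagents, so also try 1% PFA for 10 minutes with 0.2% Triton X-100 for 5. Score around 30 cells per preparation in each of two runs. Let the PLA decide, because your immunofluorescence may look equally nice either way. For both preparations, watch for shrinking probe volume or damaged filaments, and make sure puncta almost vanish with untagged probes or after 4 hours in 6 mM acrylamide.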